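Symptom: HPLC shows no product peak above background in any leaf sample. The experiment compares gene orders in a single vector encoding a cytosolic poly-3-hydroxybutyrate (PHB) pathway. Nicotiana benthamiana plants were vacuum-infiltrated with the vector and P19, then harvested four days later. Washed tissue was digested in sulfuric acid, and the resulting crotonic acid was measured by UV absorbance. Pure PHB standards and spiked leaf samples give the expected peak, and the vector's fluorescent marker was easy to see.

Likely cause: The leaves were collected before enough polymer had formed. Expression peaks around days 3–5, but cytosolic PHB accumulates much more slowly. Changing the delivery method or detector does not remove that lag, and good spike recovery shows only that the assay can find PHB that is present.

Remedy: Infiltrate a new batch and tag the treated leaves. On day 5, infiltrate those same leaves again with identical suspensions from fresh cultures, including the pathway-free controls. Collect them on day 13. Write down any injury at harvest, but do not cut the experiment short merely because PHB might be toxic. Do not discard a vector because its marker or enzyme bands have faded by then.

Check: Compare gene orders only after the reference vector gives a signal above both the controls and your HPLC quantification limit. Day 13 is a workable starting point rather than a known optimum, and it may not transfer exactly to your setup. Keep both the second infiltration and the longer wait unless a pilot shows that less is sufficient.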